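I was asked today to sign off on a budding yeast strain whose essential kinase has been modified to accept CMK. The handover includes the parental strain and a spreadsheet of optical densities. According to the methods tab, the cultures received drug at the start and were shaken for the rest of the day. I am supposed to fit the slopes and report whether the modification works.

The drug went in only once, into liquid. Cells can begin escaping inhibition in about one generation, so normal slopes would not convince me that the modification failed.

I need plates, which can sustain arrest for days. I'll spot matched dilution series of both strains on agar with 10 µM CMK or DMSO, then score colonies after two or three days. Only the modified strain should suffer on CMK.

Any liquid follow-up needs a 15-minute substrate phosphorylation sample or repeat doses every 20–30 minutes. Since reports elsewhere disagree, I'll also blot a 90-minute time course.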